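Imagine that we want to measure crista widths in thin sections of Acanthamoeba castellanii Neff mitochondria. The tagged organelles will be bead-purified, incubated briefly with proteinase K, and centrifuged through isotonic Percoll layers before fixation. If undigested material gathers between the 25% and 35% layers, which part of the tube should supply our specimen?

It is tempting to reason that digestion subtracts mass, so the band must stay put or rise. But density is mass divided by volume, and subtraction alone predicts no direction. These mitochondria actually band denser after digestion, while both membranes appear intact under the electron microscope.

Once denser than 35% Percoll, even slightly, a particle crosses that entire layer. Sampling at 25%/35% thus misses the main population, and a 50% layer is needed to stop it. We therefore pour that layer first, sight the main band before aspirating, and fix material from 35%/50%.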